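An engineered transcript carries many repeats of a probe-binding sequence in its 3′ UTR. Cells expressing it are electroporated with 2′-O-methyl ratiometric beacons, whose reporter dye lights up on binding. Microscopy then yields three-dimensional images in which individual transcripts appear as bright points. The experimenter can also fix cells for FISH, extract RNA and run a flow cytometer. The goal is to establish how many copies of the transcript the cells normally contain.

The usual approach is to load generously and accept the counts if FISH agrees. Its flaw is that bound beacons can increase the target's mRNA and protein, while FISH sees the same enlarged RNA population.

Suppose a cell normally holds T transcripts, and loading multiplies this by a factor A. Beacons detect a fraction b, and FISH detects a fraction f. With independent detection and few false spots,

beacon spots = T × A × b,
FISH spots = T × A × f,
matched spots = T × A × b × f.

Thus matched/FISH equals b, whatever A may be. Detection and perturbation need separate measurements. Because b can plateau at a lower dose than the one at which A rises, the procedure follows.

1. Electroporate doses spanning about 0.05-5 µM. Fix after five hours and perform single-molecule FISH against the coding region.

2. Locate spots independently in each channel in three dimensions and pair them. Calculate matched/FISH and matched/beacon. Only the former exposes transcripts that the beacons miss.

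3. Run two-color FISH on the same transcript to establish attainable agreement. Expect roughly three quarters, and identify where the beacon curve flattens.

4. Measure A by quantitative RT-PCR relative to cells electroporated without probe, and check protein by flow cytometry. Do both at 24 hours and at the planned readout.

5. Select the lowest plateau dose that changes neither. Begin around 0.4-0.8 µM. From about 1.6 µM, susceptible lines can gain expression with no gain in detection.

6. Count between 30 minutes and five hours after loading. By the next day, expect to miss about half the transcripts.

The dose boundaries come from limited evidence, and some lines are unaffected. Slower RNA decay is a likely but unconfirmed explanation. Repeat the calibration for each line and whenever the array, chemistry or delivery changes.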